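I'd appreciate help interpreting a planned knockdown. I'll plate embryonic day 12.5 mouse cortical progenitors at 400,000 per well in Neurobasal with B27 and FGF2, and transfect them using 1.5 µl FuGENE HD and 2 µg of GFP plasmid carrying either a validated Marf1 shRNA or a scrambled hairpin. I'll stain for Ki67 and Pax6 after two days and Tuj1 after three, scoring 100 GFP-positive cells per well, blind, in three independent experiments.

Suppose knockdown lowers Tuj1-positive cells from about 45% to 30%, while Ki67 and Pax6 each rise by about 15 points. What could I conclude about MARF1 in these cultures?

Your readout is the proportion of surviving transfected cells carrying each marker, so it responds to both cell fate and selective loss. If MARF1 were irrelevant and the hairpin harmless, the knockdown should match the scrambled control.

Could toxicity mimic your shift? Going from 45% to 30% Tuj1-positive cells through death alone means losing nearly half the neurons while sparing everything else. Killing progenitors would push the numbers the opposite way, and stress from the reagent, plasmid and GFP is shared with the control. You would need strong, neuron-selective killing by this particular hairpin, already well advanced by day two. That is much less likely than cells remaining progenitors, particularly as general toxicity tends to depress Ki67. Counting condensed nuclei among GFP-positive cells would check it cheaply.

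A single hairpin could also hit another transcript, since validation establishes only that it lowers Marf1. Nothing here points to that, though an shRNA-resistant rescue would secure the attribution.

You could reasonably conclude that MARF1 normally promotes neuronal differentiation in these cultures, and that reducing it keeps more cells as cycling Pax6-positive progenitors. These time points do not distinguish delayed differentiation from a lasting block.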